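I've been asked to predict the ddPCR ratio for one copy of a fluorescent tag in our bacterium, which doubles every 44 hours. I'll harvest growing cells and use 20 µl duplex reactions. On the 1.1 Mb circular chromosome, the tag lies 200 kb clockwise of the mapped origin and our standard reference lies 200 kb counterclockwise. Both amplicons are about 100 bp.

I want to say 1, but am I relying on fork speeds from other bacteria? An adopted rate would make ours look like them. It probably replicates much more slowly, which would explain why a single copy near the origin can read 1.3–1.7 against the terminus despite its leisurely growth.

For speed to matter, though, one locus must be copied earlier than the other. Mine are 400 kb apart but equally far from the origin, so the two forks should reach them at about the same time, whether both are fast or slow.

I'll keep the standard reference and expect about 1. For each channel I'll calculate λ = −ln(negative droplets/total droplets), then report tag λ divided by reference λ as the copy number.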